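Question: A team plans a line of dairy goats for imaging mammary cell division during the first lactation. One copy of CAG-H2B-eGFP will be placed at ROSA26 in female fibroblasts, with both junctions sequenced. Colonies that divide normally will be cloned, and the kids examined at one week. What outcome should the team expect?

Model answer: Damage from random insertion is not the issue, because the site is chosen and verified. However, a powerful promoter will be producing a functional protein throughout the body for years. A safe location offers no protection against the product itself, and gradual toxicity escapes tests lasting days.

The team may therefore see bright cells and lively kids, declare success, and still lose the animals before lactation. Pigs with randomly integrated CAG-H2B-eGFP can pass such checks and then suffer disabling axonal degeneration at three to five months, probably from surplus histone fusion. No safe dose is known, so a single copy in goats is grounds for suspicion, with the outcome uncertain.

The better-supported design is a heterozygous, promoterless IRES-H2B-eGFP insertion in the ACTB 3′ untranslated region. Pigs made this way are healthy and fertile, with ample signal at about half the brightness. The team should adapt it, confirm labelling in frozen mammary sections, and test its safety in goats by following gait through to lactation before enlarging the herd.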